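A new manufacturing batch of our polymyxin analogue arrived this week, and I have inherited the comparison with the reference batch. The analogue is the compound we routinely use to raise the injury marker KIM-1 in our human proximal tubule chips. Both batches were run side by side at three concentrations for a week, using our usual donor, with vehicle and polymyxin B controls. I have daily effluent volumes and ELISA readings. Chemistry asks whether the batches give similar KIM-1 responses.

Before calculating, I ask whether KIM-1 can report on this compound. It can miss injury when a chemical kills cells without increasing expression and shedding of the protein. If I were clearing an unfamiliar chemical on a flat trace, polymyxin B would not vouch for it, and I would need dead-cell counts in the chips and measurements of delivered exposure.

But this analogue is already known to raise KIM-1 in these very chips, and the question is whether another batch does so to the same degree. I can use the data I have in the normal way.

First, I'll check the ELISA standards, blanks and duplicates, and rerun any samples that need dilution to fall within the curve.

Second, I'll confirm that the run behaved. Vehicle should sit near its usual baseline, and both polymyxin B and the reference batch should rise above it.

Third, I'll agree with chemistry on how large a difference would matter, before looking at the comparison.

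Fourth, I'll multiply each concentration by its collected volume and add up the week, giving one total mass per chip. Chips are my replicates, since daily samples and duplicate wells are repeated looks at the same tubule.

Fifth, I'll plot those totals against dose for each batch and estimate the ratio of new to reference, with a confidence interval, at each concentration. I'll also overlay the time courses in case one batch acts earlier.

Finally, I'll call the responses similar if the intervals lie within the agreed limits. If they are too wide to decide, I'll use the variation between chips to size a repeat. If the batches clearly differ, I'll ask chemistry to check content and purity.

My report will state how the two batches compare in KIM-1 release in this donor's cells. That conclusion needs no additional staining or sequencing.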